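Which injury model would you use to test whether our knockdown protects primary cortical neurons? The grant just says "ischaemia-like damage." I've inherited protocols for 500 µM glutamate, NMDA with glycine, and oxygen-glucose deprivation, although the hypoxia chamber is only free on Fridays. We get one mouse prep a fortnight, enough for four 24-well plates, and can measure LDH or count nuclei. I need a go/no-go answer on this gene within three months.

I'd use NMDA with glycine, which is reproducible, relevant to ischaemia and available any day. Glutamate at 500 µM could swamp modest protection.

1. Use the first prep to verify knockdown and titrate 10 to 100 µM NMDA with 10 µM glycine at 12 to 14 days in vitro. Treat for 30 minutes without magnesium, return to conditioned medium and aim for 50% death at 24 hours.
2. Use three preps to compare two knockdown constructs with a non-targeting control, including sham and 10 µM MK-801 wells. Measure LDH against full lysis for each construct, confirming with nuclear counts.
3. Time spare plates for Friday oxygen-glucose deprivation, making that your main model if the gene acts in hypoxia responses.

Call it a go if both constructs consistently cut death by a preset margin, say 20%.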